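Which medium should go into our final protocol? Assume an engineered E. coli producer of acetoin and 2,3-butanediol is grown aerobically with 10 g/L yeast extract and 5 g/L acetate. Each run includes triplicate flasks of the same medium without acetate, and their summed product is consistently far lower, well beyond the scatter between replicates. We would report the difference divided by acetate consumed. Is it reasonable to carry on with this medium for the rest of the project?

Yes, it is. The reason to abandon a rich medium in this work is that yeast extract can account for virtually all the product. That happens in an E. coli diol producer lacking ldhA, adhE, pta and frdA, where cultures reach almost the same titer whether or not they receive acetate. Subtraction then leaves hardly anything, and the answer is a defined medium with vitamins and a starting dose of aspartate.

Your description already includes the comparison that decides the matter. The flasks differ only in acetate, and the ones receiving it make clearly more. Acetate is therefore raising production in your host and your medium, and there is a substantial net amount to report.

Your calculation is also the right one. Add acetoin and butanediol for each flask, subtract the mean without acetate from the mean with it, and divide by the acetate used. Give the replicate uncertainty and state the yeast extract concentration in your methods.

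Keep your current medium and paired flasks, and report the net yield as planned.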